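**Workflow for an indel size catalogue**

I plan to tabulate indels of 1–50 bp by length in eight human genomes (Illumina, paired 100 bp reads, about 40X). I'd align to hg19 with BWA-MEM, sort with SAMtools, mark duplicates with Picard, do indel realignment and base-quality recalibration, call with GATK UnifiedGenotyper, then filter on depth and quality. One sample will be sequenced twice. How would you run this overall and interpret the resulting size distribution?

The histogram depends on what the caller can see. UnifiedGenotyper takes candidate indels from gaps already present in read alignments and does not assemble new alleles. A 100 bp read spanning a 3 bp indel usually has enough matching sequence on both sides to be aligned with a gap. A 40 bp insertion leaves only 60 bases for both anchors, and BWA-MEM will usually soft-clip such a read. Deletions fare somewhat better, but also suffer near read ends. Indel realignment rescues some reads, mainly when the allele already appears in an alignment or a known-sites list.

Sensitivity therefore falls with length, roughly from 15–20 bp onward, and becomes poor in the upper part of the requested range, particularly for insertions. Real indels also become rarer with length, so the artefact looks biological: a steep decline and nearly empty tail would appear whether or not longer events were present. Depth of 40X helps little when the supporting reads are clipped, and the repeated sample will miss largely the same events while showing good agreement.

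At the short end, homopolymer slippage can add false 1–2 bp calls, especially if the libraries are amplified. This warrants separate tabulation but is unlikely to overturn the true predominance of short indels.

The alignment, sorting, duplicate marking and recalibration can stay, but calling should use local assembly, such as HaplotypeCaller or Scalpel, ideally supplemented by a split-read method. Calls should be left-normalised, with insertions and deletions counted separately. Recovery at each length should be measured by passing benchmark data or simulated 1–50 bp indels through the entire pipeline, including filters. The expected result is still a declining distribution, with a substantially fuller tail. If UnifiedGenotyper is retained, counts above roughly 15–20 bp are lower bounds, and any deletion excess there is partly technical.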